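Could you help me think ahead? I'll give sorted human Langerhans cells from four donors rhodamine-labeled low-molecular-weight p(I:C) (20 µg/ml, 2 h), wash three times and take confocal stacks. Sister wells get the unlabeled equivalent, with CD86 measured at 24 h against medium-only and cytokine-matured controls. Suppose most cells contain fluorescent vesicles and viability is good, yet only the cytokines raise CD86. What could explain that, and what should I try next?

Poly(I:C) signals through TLR3 in endosomes or through MDA5 and RIG-I in the cytosol, so uptake only leads to activation if the RNA meets a working sensor. Your result would suggest that the cells internalize it and can mature, but sense this form poorly. Rhodamine could alter the RNA's potency, but your CD86 wells contain unlabeled RNA, so the dye cannot explain their lack of response.

The likeliest explanation is that the RNA stays in vesicles where TLR3 signaling is weak, with little reaching the cytosol. Short poly(I:C) is also a poorer MDA5 agonist than long poly(I:C), and often a weaker TLR3 stimulus.

Next, compare low- and high-molecular-weight p(I:C), each naked and transfected, with a reagent-only control and a known responsive cell type. Measure IFN-β or interferon-stimulated transcripts at about 6 hours, alongside CD86 at 24 hours. A response only after transfection would point to limited cytosolic access, while a response to naked long RNA would point to length. Interferon without CD86 would mean that sensing occurs without maturation.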